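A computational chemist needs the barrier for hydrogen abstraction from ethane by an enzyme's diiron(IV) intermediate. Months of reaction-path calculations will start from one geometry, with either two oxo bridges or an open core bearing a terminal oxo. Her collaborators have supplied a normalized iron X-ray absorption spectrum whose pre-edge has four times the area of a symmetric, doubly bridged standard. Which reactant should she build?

Start from area = kΣf, where f is oscillator strength and k is a calibration constant. At centrosymmetric iron, 1s→3d transitions have only weak quadrupole strength. Uneven, covalent bonds add dipole strength proportional to 4p admixture. Nothing here requires terminal oxygen, so lopsided bridges also qualify. Limited calculations suggest roughly fourfold gains, which she should check with her ligands.

Both reactants therefore remain possible. However, two bridges hold the irons close, and lopsided bonding makes them electronically different. She should build the open reactant if EXAFS puts them at least about 3.2 Å apart and Mössbauer shows similar sites.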